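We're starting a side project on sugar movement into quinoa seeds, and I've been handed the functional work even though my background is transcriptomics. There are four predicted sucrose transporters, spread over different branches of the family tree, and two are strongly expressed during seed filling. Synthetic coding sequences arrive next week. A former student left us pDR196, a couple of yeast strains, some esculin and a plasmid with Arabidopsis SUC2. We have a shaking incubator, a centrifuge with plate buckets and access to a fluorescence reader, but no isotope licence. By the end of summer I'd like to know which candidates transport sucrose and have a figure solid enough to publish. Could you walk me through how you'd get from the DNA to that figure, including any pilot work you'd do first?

I'd make growth on sucrose your main test and use esculin as support. SUC2 relatives usually transport esculin, but other branches may take it weakly or not at all.

1. Identify the strains. You need SUSY7/ura3 or an equivalent that depends on sucrose uptake, so request it now if necessary. Ordinary yeast secretes invertase and only suits the esculin assay.
2. Clone all four untagged into pDR196, verify by sequencing and select transformants without uracil.
3. Meanwhile, pilot both assays with SUC2 and empty vector, proceeding once they separate clearly.
4. Spot washed cells in tenfold dilutions from OD 0.5 onto selective 2% sucrose and glucose plates at about pH 5. Photograph after three to seven days at 30 °C. Filter-sterilise the sucrose, since autoclaving can hydrolyse some.
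5. Incubate cells for an hour at 30 °C with esculin in 25 mM sodium phosphate, pH 5. Pilot 1, 2, 4 and 8 mM, fully dissolved and each with empty vector, since low-affinity SUT4 types can look inactive at 1 mM even when SUC2 works. Raising it doesn't always help, so check each candidate. Wash twice, spinning at 2,000 g for five minutes, then read in black plates at 367 nm excitation and 454 nm emission, normalised to OD. Confirm that 20 mM sucrose lowers uptake more than glucose or sorbitol does.
6. Check negatives with GFP fusions, because internally retained proteins remain unresolved. A collaborator's oocyte recordings or isotope assays are the fallback, especially for the seed candidates.

For the figure, show the tree with seed expression, spots, liquid growth rates and esculin uptake, using at least three independent transformants and both controls throughout.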